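When a label reaches only part of a population, the remainder keeps working and the credit goes elsewhere. I've just read two examples.

Soon after a mouse heart attack, a reporter for fibroblast activation misses most cells that already contain the activation protein, probably because fluorescence lags behind. The sorted "negative" tube therefore holds many of the very cells it should lack.

In adult mouse brain, plasmids pulsed in from the ventricle leave nearly all sphere-forming stem cells unmarked, probably because delivery favors cells lining that cavity. Spheres still grow in culture, unlabeled. In neither case does darkness establish identity.

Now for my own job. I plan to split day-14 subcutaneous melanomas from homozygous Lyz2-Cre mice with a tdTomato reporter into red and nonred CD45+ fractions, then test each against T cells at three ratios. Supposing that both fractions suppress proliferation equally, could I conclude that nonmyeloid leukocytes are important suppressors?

I too would be defining cells by a missing signal, which lumps escapers in with true outsiders. My nonred tube corresponds to the heart's negative one. Unlabeled myeloid cells could supply its activity, and I'd wrongly credit lymphocytes.

There are grounds for suspicion. In mammary tumors, Lyz2-Cre with ROSA26-EYFP can leave about 80% of neutrophils and half of monocytes and macrophages dark, even with two Cre copies, although most healthy blood neutrophils glow. The cause is unknown, so I can't assume that harvesting later would help as it does in hearts. Findings vary among labs, and my tumor and reporter both differ.

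I'll gate each myeloid population by surface markers at day 14 and measure its red fraction against a Cre-negative tumor bearer. Before calling any suppression nonmyeloid, I'll remove myeloid cells from the nonred tube by antibody staining.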